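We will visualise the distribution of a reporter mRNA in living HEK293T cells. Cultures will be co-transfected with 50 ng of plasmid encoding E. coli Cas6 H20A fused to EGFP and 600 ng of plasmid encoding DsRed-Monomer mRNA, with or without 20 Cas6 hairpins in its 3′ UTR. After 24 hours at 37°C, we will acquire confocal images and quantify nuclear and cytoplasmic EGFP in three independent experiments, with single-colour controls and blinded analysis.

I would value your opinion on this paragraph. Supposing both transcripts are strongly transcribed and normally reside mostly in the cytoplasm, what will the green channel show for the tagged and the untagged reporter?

Let's follow one probe molecule. It is made in the cytoplasm and turns green within roughly an hour. At about 50 kDa, with no added localisation signal, it can leak through nuclear pores over minutes to hours. If it finds no hairpin, it has ample time to visit both compartments. If it meets one, it binds tightly and goes wherever that RNA goes, which is mostly the cytoplasm.

Now we have it sitting on the RNA for hours at 37°C. Could it still cut? The wild-type enzyme would, but H20A removes the catalytic histidine while preserving hairpin recognition. To spoil our picture, residual cutting would have to destroy transcripts faster than their normal turnover, while strong transcription keeps replacing them. That is unlikely for this mutant, and comparable DsRed brightness with and without probe would reassure us.

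Could our molecule instead find every hairpin occupied? Twelve times more reporter plasmid and twenty hairpins give us roughly 240 sites per probe mRNA. Each probe mRNA makes perhaps hundreds to a thousand or so proteins, so capacity and supply are broadly comparable. We should expect some free probe, especially in the brightest cells, but enough binding to shift the distribution.

So with the tagged reporter, we should see green enriched in the cytoplasm, diffuse or granular, around dimmer nuclei. With the untagged reporter, we should see green throughout nucleus and cytoplasm, because the probe cannot follow that RNA. The plan is sound, and the rise in cytoplasmic-to-nuclear ratio over the untagged control is our evidence of localisation.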